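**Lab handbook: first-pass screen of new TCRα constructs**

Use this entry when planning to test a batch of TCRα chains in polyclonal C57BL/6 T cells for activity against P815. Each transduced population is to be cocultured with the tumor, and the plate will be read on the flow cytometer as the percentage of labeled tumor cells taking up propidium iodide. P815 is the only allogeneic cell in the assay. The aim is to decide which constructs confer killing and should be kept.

Run this screen with P815 as the sole allogeneic cell. Splenocytes of the tumor's haplotype are needed when chains are first filtered by metabolic proliferation, because using P815 alone for that filter loses about half the killers. Here the first readout is target death, and every construct receives it. No chain can be lost for failing to proliferate.

1. **Prepare every transduced population, plus untransduced and vector-only cells.** Polyclonal T cells have some alloreactivity of their own, and these controls show how much killing occurs without the introduced chain.

2. **Label P815 and syngeneic EL4 with a fluorescent dye, leaving both free of mitomycin C.** The label separates targets from T cells. Growth arrest is unnecessary for this readout, and drug damage could raise background death.

3. **Combine 600,000 T cells with 300,000 targets in 2 mL, using separate wells for each tumor.** A fixed ratio makes constructs comparable. Include targets alone to show spontaneous death, and a known killer if available to show that the assay is working.

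4. **Incubate for 24 hours.** Give all wells the same time, because dead targets accumulate during culture.

5. **Stain with 75 µM propidium iodide and count dead cells within the labeled gate.** Gating keeps dead T cells out of the result, so the number reflects what happened to the tumor.

6. **Compare P815 death for each construct with both T cell controls.** Only killing above those levels can be credited to the chain.

7. **Check the matching EL4 wells.** A population that also kills the syngeneic tumor has not shown the specificity we want.

8. **Select directly from these results.** A splenocyte proliferation plate would add work without changing the choice, since killing has already been measured for the whole batch. Keep each construct that kills P815 above the controls and spares EL4.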